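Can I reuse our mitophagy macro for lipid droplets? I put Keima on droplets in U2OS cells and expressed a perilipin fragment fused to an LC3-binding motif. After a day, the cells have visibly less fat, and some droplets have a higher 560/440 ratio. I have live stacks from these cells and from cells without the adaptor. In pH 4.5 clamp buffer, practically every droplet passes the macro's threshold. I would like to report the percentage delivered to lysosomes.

Best answer: That threshold may miss the most droplets in your induced cells, because lysosomes forced to take up lipid can become less acidic. Keima's pKa predicts about 99% acidic form at pH 4.5, but only half at pH 6.5. Your clamp imposes the very acidity that those lysosomes may lack.

First, change your baseline to an expression-matched adaptor that cannot bind LC3, since the perilipin fragment can itself increase fat storage.

Segment on the summed channels, subtract background and compute I560/I440. Apply the 99th percentile of droplet ratios in neutralized cells as the cutoff everywhere, and plot whole distributions to expose small shifts.

The most important step is to measure how often a delivered droplet actually passes. In every condition, image tagged LAMP1 and a neutral lipid stain in spectrally separate channels, and score enclosure in three dimensions. Don't require LysoTracker staining, since it also depends on acidity. Call the passing fraction s for enclosed droplets, b for free ones and p overall. Then calculate:

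Fraction inside lysosomes = (p − b)/(s − b).

If s is close to b, use the enclosure counts. Without enclosure data, you can claim only an acidified fraction.

Next, compare the pH around enclosed droplets between conditions, using clamps from pH 4.5 to 7.5. Avoid brightness corrections that assume pH 4.5. Starvation won't settle the matter, because it boosts both acidification and autophagy.

Some of your missing fat may also have been expelled. Stain unpermeabilized cells for surface LAMP1, and measure triglyceride in cells and serum-free medium after about six hours. A TRPML1 or SYT7 knockout should abolish induced secretion through lysosomal exocytosis. If there is export, your images understate cumulative delivery.

These precautions need validating in your line. They rest mainly on synthetic tethers and uncalibrated dyes, and may not apply to basal lipophagy. If s is high in every condition, plain thresholding is fine.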